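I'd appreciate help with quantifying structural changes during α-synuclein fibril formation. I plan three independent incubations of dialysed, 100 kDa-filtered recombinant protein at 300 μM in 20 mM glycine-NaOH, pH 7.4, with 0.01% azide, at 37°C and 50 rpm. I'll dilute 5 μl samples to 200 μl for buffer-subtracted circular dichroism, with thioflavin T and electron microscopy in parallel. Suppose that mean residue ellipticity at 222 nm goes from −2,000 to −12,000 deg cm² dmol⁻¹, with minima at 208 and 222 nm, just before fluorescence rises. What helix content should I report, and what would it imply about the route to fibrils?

Report roughly 30% helix, averaged over all the protein, and describe it as a helix-rich state that appears before thioflavin-positive fibrils.

A long, complete helix gives about −36,000 to −40,000 deg cm² dmol⁻¹ at 222 nm. Taking your starting value as the disordered baseline, the 10,000-unit change corresponds to 26–29% helix, while a simple ratio without that correction gives 30–33%. The paired minima support the assignment, since β-sheet would give a single minimum near 218 nm.

Your 40-fold dilution leaves 7.5 μM protein, so the structure is stable enough to survive dilution for the length of a scan. Monomeric α-synuclein is disordered in aqueous buffer, which makes helical oligomers the likely source. Check the matching micrographs for them.

If all three incubations agree, the timing is consistent with a route from disordered monomer through helical assemblies to β-sheet fibrils. It does not establish that those assemblies convert directly, since they could instead release monomer that feeds fibril growth. CD also cannot distinguish 30% helix in every molecule from more helix in a subset.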